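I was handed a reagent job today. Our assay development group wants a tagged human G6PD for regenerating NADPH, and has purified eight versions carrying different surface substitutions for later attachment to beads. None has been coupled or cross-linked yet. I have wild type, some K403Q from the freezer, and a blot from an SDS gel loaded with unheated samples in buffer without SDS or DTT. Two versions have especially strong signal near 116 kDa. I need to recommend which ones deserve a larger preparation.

The natural first move is to pick those two, since monomers are inactive and a reagent ought to be sturdy. But good G6PD comes apart on a partially native gel, leaving only about 30% dimer. When structural NADP+ binding is impaired, the enzyme forms a slower, dysfunctional dimer that resists dissociation even if it is thermally unstable. Substitutions far from that site can do this too. Those two could be my worst candidates, so I need to know which dimer band they are enriched in.

First, I will incubate everything, including wild type and K403Q, at 850 nM in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C. Otherwise I could be comparing storage buffers.

Next, I will resolve the 116 kDa region and give the top, middle and bottom bands their own boxes, plus one for monomer. Each fraction is its background-subtracted signal divided by the total of those four. I need at least three independent runs, followed by one-way ANOVA and Dunnett's test against wild type for each fraction.

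Anything that gains top dimer and loses monomer moves to the back of the queue. I will count more top dimer as worse, but only tentatively, because that gradation is weakly supported. Versions that resemble wild type remain tied, and specific activity and thermostability will choose among them.

Then I will run boiled, reduced samples in SDS to see that the mobility difference goes away. Flagged versions get an activity assay and size-exclusion chromatography, where I would expect missing tetramer. The gel cannot give me solution populations.

Other groups have had mixed outcomes with this readout, so I will trust it only if my K403Q control shows the slow band and low activity. I also will not carry it over to cross-linked preparations without validation, since stabilizing normal oligomers could help.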